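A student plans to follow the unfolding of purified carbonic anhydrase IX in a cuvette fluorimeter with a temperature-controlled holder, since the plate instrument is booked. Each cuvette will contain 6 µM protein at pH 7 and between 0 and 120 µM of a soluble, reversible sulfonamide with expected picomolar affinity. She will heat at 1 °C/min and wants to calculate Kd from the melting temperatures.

**1. Why should she look at the concentration dependence before fitting all the cuvettes?**

For some sulfonamides this tight, the enzyme gains no further thermal stability beyond one equivalent. The equilibrium model expects a continuing gain and converts its absence into too large a Kd. Changing the sample holder does not remove that problem.

**2. What should she do if Tm is constant above 6 µM while a weaker reversible ligand behaves normally?**

She should require the ligand-depletion model to match the Tm values at 0 and 6 µM, excluding higher concentrations. The result serves as a working estimate.

**3. How does she decide whether to trust it?**

She repeats the series around pH 5, where binding is weaker, seeking a curve that fits throughout with its own ligand-free Tm. From the pKa values, she calculates the fractions of deprotonated sulfonamide and protonated zinc-bound water in each buffer. Observed Kd times both fractions gives intrinsic Kd. She accepts the estimate if the intrinsic values fall within roughly a factor of two. If they do not, or the plateau survives, she measures affinity another way.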